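When does a negative result mean little? Steroid-treated zebrafish larvae can have intact-looking muscle, probably because they swim too little to tear weakened fibers. Warming them stimulates swimming and exposes fragility that examination at rest would miss.

Likewise, a fungal protein that suppresses plant immunity looks inert when paired with the immune receptor alone. Only when the receptor's trigger is added is there any cell death to prevent. Both quiet tests omit what makes the factor matter.

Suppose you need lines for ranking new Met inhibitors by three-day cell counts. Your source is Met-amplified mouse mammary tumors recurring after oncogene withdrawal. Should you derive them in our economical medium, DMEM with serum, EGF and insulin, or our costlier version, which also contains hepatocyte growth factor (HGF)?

An inhibitor, like the suppressor, needs a response to act on. HGF, which stroma can supply, is Met's trigger. Without it, cultures may idle like the larvae, and good compounds could all rank as weak.

Choose the second medium, because amplified cells can still require HGF despite the other supplements. Reports conflict, however, and HGF may blunt inhibition in lines that don't need it, so check both ways.

1. Include 250 ng/mL HGF from plating, with a smaller unsupplemented culture alongside.
2. Bank cells, then find the lowest dose preserving growth and amplification.
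3. Test compounds against vehicle with and without HGF.
4. Rank them only where matched controls proliferate.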